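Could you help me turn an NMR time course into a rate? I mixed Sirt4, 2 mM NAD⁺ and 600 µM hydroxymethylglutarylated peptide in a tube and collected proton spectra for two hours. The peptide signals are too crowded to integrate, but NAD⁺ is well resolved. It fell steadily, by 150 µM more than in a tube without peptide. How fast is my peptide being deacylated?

Your NAD⁺ signal falls through two routes: deacylation, and hydrolysis that this peptide provokes while staying modified. Even a good substrate can do this. Both routes need peptide, so your reference tube removes neither.

Expect only about 40% of the loss to represent product. That suggests 60 µM, or 0.5 µM per minute, although this fraction is not firmly established.

To pin it down, repeat the run and quench starting and final aliquots with equal volumes of 0.5% trifluoroacetic acid. Quantify deacylated peptide by HPLC against standards, divide product formed by blank-corrected NAD⁺ loss, and scale your NMR rate by that ratio.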